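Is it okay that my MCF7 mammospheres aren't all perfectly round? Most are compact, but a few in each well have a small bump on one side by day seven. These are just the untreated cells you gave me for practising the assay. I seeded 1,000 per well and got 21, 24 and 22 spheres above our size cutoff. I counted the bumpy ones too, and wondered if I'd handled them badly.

Yes, that's normal, and nothing you describe suggests bad handling. MCF7 mammospheres are usually compact but rarely all perfectly round, and by day seven a few will have a bump where cells have grown unevenly or a small cluster has joined on. You were right to count them, provided each is one solid structure above the size cutoff.

Your counts of 21, 24 and 22 agree very well. They give a sphere forming efficiency of about 2.2%, which is reasonable for MCF7.

For the real experiment, keep the same counting rule across all conditions: include compact spheres with a bump, and leave out loose, grape-like clumps. Save a few photos from this plate as your reference for borderline cases. Keep checking that you have single cells at seeding, and move the plate as little as possible during the week, since swirling brings spheres together. You're ready to go ahead.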